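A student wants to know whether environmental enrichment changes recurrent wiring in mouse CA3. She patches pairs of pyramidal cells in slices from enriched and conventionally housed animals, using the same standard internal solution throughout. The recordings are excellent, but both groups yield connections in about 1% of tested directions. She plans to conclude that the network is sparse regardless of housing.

**1. What could make both rates misleading?**
Approaching pipettes spill ATP and GTP, which may silence synapses before recording starts, even when traces look clean.

**2. What should she do?**
Within each group, she should interleave standard and ATP/GTP-free internals in separate, matched slices, testing roughly 500 directions per solution. She then compares connections per tested direction, allowing for clustering by animal.

**3. Could she just multiply her rates?**
No. Masking can be severalfold in rat CA3, but the evidence is limited and mice may differ. Only her own comparison can tell.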